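A strong Western blot band can vanish after the enzyme PNGase F strips away a protein's sugars, although the protein remains. The enzyme also alters the amino acid that carried each sugar, possibly spoiling the site that the antibody binds.

Likewise, oligothiophene dyes light up prion plaques in one inherited disease variant, yet can leave genuine plaque cores dark in another, perhaps because the filaments fold differently. In both cases, a test proven on one version of its target overlooks another.

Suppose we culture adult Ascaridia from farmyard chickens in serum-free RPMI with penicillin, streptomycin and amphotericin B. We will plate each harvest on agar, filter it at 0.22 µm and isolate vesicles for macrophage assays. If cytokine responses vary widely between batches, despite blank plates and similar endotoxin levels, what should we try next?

Here too, selective tests are vouching for a whole class, so members lacking the required property go unrecorded. Agar needs ready growth, as the antibody needs its site, and the endotoxin assay needs lipopolysaccharide. Mycoplasma generally offer neither. They can persist through these drugs in Ascaris cultures, pass the filter and stimulate macrophages alongside vesicles. If Ascaridia carries them too, which is only a suspicion, uneven contamination could be mistaken for variable vesicle potency.

First test retained medium by mycoplasma PCR. Unlike a missing band, a contaminant also needs preventing, so compare fresh cultures with and without ciprofloxacin, using 10 µg/mL in washes and 5 µg/mL throughout culture. These doses come from Ascaris, so assess mycoplasma, motility and vesicle activity before adopting them. Thereafter, pool only daily harvests that pass both plating and a mycoplasma assay.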